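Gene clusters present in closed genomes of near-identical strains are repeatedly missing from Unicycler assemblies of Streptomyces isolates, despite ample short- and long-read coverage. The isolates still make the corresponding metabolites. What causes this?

The likeliest cause is Unicycler's short-read-first design. It builds a SPAdes graph from the short reads and uses long reads mainly to bridge it, so sequence missing from that graph may never be recovered. Since the metabolites are still made, the clusters are almost certainly there.

These are the causes I'd consider, in order:

1. Short-read coverage drops out over very GC-rich clusters, even when average depth is ample. PCR-amplified or tagmented libraries are especially prone, but above about 70% GC it can happen with PCR-free ones too. Unicycler can then discard the weakly covered pieces. Assembling long reads first fixes this.

2. Repeated polyketide synthase or nonribosomal peptide synthetase modules collapse or fragment, so antiSMASH no longer recognises the cluster. Reads spanning the repeats resolve this, ideally with an N50 above 15 to 20 kb.

3. The clusters lie near the chromosome ends or on linear plasmids, where terminal inverted repeats confuse assembly. Use a long-read assembly and inspect the ends in Bandage.

GC-related loss varies between labs, so check which applies: map both read sets to the closest closed genome and view the missing clusters, keeping multimapping reads. Steady long-read depth with short-read gaps indicates dropout. Good depth from both points to repeats or graph pruning, and the position tells you whether the ends are involved. BLAST the clusters against your full assembly too, since they may survive as small contigs.

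Then reassemble with Flye, using --nano-hq for recent nanopore data or --pacbio-hifi for HiFi, at roughly 50 to 100×, aiming for 70× or more with older nanopore reads. Polish nanopore assemblies with Medaka and then Polypolish, and rerun antiSMASH. Match clusters between the old and new assemblies by nucleotide alignment, since leftover indels can hide protein matches. Expect a linear chromosome, and check apparent frameshifts wherever short-read depth is low.

If clusters remain broken, try a consensus assembly with Autocycler or obtain longer reads. If neither read set covers them, confirm by PCR that the sequenced culture still carries them, because Streptomyces can lose chromosome arms during subculture. Write "absent" only when the long-read assembly and raw reads agree, and otherwise "not detected in this assembly".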